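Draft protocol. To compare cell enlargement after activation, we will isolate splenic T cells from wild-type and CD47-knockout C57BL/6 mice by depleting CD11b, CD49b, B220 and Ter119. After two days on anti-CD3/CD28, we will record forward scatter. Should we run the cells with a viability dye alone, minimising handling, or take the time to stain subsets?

Comments. The draft identifies its cells by what a reagent fails to catch. Anything the reagent misses then inherits the wrong name. In developing cortex, small tracer injections miss the earliest-born neurons, and assigning all untraced cells to another class can reverse the apparent birth order.

Here the misnamed cells are immature NK cells, which lack CD49b, CD11b and B220. Knockout spleens contain more, so a different mixture could be read as a difference in T-cell size, in either direction. These cells also divide in stimulated cultures, especially knockout ones, so starting purity won't describe the harvest. Take the second option.

1. Before plating, block Fc receptors and stain a sample of every preparation for viability, CD3, CD4, CD8 and NK1.1.
2. Compare CD3−CD4−CD8− NK1.1+ cells between genotypes as percentages of live singlets.
3. Restain at harvest, and measure scatter within NK1.1-negative CD4+ and CD8+ cells, because stimulation lowers surface CD3.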